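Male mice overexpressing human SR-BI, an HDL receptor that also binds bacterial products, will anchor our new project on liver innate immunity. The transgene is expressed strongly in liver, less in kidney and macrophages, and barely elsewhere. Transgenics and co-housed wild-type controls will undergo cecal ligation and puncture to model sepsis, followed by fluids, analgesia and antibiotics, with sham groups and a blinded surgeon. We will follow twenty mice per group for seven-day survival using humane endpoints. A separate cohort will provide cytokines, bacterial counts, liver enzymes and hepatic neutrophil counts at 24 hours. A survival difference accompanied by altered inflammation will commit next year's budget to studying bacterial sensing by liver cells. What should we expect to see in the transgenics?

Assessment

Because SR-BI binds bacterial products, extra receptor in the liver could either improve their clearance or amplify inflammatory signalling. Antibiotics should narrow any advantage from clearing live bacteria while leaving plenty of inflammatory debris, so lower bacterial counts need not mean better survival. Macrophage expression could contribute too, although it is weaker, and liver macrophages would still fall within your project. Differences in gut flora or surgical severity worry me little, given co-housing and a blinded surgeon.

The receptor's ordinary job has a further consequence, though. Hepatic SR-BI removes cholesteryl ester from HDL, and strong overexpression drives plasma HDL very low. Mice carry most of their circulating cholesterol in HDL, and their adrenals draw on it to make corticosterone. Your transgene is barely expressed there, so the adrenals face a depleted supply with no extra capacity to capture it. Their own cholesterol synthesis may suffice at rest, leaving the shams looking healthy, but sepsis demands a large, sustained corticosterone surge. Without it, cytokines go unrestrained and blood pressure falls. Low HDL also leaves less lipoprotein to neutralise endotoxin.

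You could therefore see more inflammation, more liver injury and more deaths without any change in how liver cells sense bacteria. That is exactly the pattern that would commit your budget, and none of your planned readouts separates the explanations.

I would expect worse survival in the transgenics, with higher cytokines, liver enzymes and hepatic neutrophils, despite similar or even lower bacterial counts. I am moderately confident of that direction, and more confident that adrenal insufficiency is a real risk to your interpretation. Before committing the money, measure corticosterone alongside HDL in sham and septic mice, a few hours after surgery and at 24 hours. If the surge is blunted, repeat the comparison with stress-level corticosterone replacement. What would count as rescue in that experiment? Your wild-type mice should already mount a full surge, so the same dose gives them an excess of an immunosuppressive hormone during a live infection. If more of them died, the survival gap could close without a single transgenic benefiting. Each genotype therefore needs its own vehicle arm, and rescue means that treated transgenics outlive transgenics given vehicle. Steroids also damp inflammation directly, so a benefit points to the adrenals most convincingly when it accompanies a measured hormone deficit. A normal surge, or no benefit from replacement, would make liver sensing more credible, although poorer endotoxin neutralisation by HDL would remain possible.

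Expect worse survival, probably due in part to inadequate corticosterone. I am moderately confident of this, since the set-up cannot tell us how well the adrenals compensate. Run the study with corticosterone measured in both genotypes, and follow any deficit with steroid and vehicle arms in each. Hold next year's budget until those results are in.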